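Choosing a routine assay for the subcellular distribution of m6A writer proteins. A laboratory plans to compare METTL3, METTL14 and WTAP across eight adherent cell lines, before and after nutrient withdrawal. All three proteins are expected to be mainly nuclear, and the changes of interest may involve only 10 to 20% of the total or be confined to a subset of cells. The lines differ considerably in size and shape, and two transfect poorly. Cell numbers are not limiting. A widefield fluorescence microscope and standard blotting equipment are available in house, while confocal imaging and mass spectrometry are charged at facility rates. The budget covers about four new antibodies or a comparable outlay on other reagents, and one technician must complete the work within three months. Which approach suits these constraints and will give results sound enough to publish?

Use immunofluorescence of the endogenous proteins on your widefield microscope. It reveals responding subpopulations and needs no transfection, whereas leakage during fractionation can rival a 10 to 20% shift.

1. Buy three antibodies, preferably knockout-validated for imaging and blotting. For METTL3, choose Proteintech 15073-1-AP. Abcam ab195352 detects both pools on blots but can miss cytoplasmic METTL3 in immunofluorescence, hiding a shift. Spend the remainder on siRNAs and a whole-cell stain.
2. Use the first month to validate by knockdown in a transfectable line and pilot the starvation time, checking that replicate variation is well below your expected effect. Knockdown cannot reveal a missed pool, so also check that lines with METTL3 in clean cytoplasmic fractions show cytoplasmic staining.
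3. Grow cells to 50 to 70% confluence in 96-well imaging plates, with fed and starved wells together. Fix in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton for 10, and include DAPI and secondary-only controls.
4. Image at least 500 cells per condition at 20x or 40x in three or four independent experiments, with fixed, unsaturated exposures and flat-field correction.
5. Measure the nuclear fraction of background-subtracted integrated intensity in CellProfiler, since mean intensities depend heavily on shape. Compare each line with its own fed control, show single-cell distributions, and run statistics on experiments.

Reserve the final month for confirming the main findings in two lines. Fractionation with blotting suits population-wide shifts, provided you load equal cell equivalents and include purity markers. A short confocal session is better for rare responders or rounded cells, where nuclear blur contaminates the cytoplasm. Mass spectrometry adds little here.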